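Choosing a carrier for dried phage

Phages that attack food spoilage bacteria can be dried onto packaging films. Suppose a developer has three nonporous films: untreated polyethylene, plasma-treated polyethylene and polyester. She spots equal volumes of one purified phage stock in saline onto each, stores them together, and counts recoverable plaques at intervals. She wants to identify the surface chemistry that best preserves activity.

Equal spots do not give these films equal starting conditions. Plasma treatment makes polyethylene more wettable, so the same phage dose spreads more thinly. Sparse deposits tend to lose detectable infectivity sooner, and a harmless treatment can therefore appear damaging. Smaller drops do not help, because they also spread unequally.

The quantity to hold constant is surface density, calculated as concentration × volume / wetted area. Measure footprints in scaled photographs and choose a density several logs above detection. Apply the same dose and volume to the same marked area on each film, confirming that the liquid stays there. Where it retracts, use free drops with concentration equal to target density × footprint / volume, and report doses and drying times.

Prepare a second series at one tenth the density. Follow both to a common detection limit at constant temperature and humidity, then plot log survival time against log density. One shared curve suggests that crowding explains the ranking, while separate curves suggest other film effects. The second series also checks the approach, whose support comes from glass surfaces and does not fully separate density from drying speed.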